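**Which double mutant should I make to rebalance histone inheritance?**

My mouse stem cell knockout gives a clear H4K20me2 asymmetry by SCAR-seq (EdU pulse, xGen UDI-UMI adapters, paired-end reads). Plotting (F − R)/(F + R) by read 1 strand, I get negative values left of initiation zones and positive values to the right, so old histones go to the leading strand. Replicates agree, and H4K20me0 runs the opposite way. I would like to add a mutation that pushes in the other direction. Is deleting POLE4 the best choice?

**Best answer:** Hold off on POLE4, because your knockout probably favours the lagging strand already. With xGen UDI-UMI adapters, read 1 is reported to be complementary to the nascent strand, contrary to what ordinary Y-adapter geometry suggests. Nascent forward fragments therefore end up in R.

1. Make sure your scripts do not already exchange the strands, since the sign must be corrected only once.
2. Replot using **(R − F)/(R + F)**. Now negative on the left and positive on the right really means leading.
3. Put MCM2-2A cells through the same adapters and scripts. Their H4K20me2 should lean strongly towards the leading strand, and a mirror image means your sign is backwards.

Do run that control, as the inversion is documented only by a methods note citing the manufacturer. Your matching replicates and opposing H4K20me0 profile cannot substitute for it, since both would look equally convincing with every sign reversed.

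If lagging bias is confirmed, POLE4 loss pushes the same way as your knockout. The opposing mutation to try would be MCM2-2A.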